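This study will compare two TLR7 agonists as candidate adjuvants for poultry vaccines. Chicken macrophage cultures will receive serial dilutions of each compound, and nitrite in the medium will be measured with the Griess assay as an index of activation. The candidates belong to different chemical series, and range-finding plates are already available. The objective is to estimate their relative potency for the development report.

Relative potency will be estimated from full curves at both 24 and 48 hours under matched conditions. Nitrite builds up in the medium, so a single harvest could catch a slower candidate while its EC50 is still declining and give a ratio peculiar to that hour. Dilutions will accommodate a 100-fold shift, and fits will require both plateaus.

For each independent experiment, we will compute R = EC50_B / EC50_A at both harvests and D = log R(48) − log R(24). The primary test will be whether mean D differs from zero. If it does, further harvests will establish whether R stabilizes. No effect size is assumed, since evidence from other systems is limited and may not transfer.

Onset will be assessed by NF-κB p65 phosphorylation, normalized to a loading control, during the first hours at each candidate's 24-hour EC80. No mechanism will be inferred from a delay alone.

Similar ratios will be summarized as one value for 24 to 48 hours. Differing ratios will be presented by harvest, with none designated the true potency ratio.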